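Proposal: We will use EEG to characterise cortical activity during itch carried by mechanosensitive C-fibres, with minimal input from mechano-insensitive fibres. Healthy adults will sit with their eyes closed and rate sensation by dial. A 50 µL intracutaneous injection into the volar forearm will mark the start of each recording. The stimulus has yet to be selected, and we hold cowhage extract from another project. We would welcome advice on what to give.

Review: This design lets the stimulus stand as proof of which nerves are active. That inference is secure only for the route by which selectivity was established, because delivery helps to decide which endings are exposed.

The extract on your shelf will be tempting, since cowhage spicules itch with only about 1 cm² of vasodilation. Injected, however, cowhage gives around 14 cm² of flare and more pain, probably by reaching deeper mechano-insensitive endings. Your EEG would contain the very input that you mean to exclude, and you might call pain-related activity a signature of itch.

Please reserve cowhage for spicules, and specify β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL in synthetic interstitial fluid at pH 7.4. When injected, both excite most mechanosensitive C-fibres and few mechano-insensitive ones, although the recording evidence is thin. BAM8-22's ability to release histamine does not disqualify it at this dose. Include vehicle, rate pain separately from itch, and use laser Doppler scans in a pilot to check that vasodilation stays local.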